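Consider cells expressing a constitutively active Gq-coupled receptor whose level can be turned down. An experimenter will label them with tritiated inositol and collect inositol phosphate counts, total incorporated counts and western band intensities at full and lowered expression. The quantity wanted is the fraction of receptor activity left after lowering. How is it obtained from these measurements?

Counts depend on how much label the cells incorporate, so first divide inositol phosphate counts by total incorporated label. Call the result F. It has two sources, giving F = B + S(P), where B is background and S(P) is the signal from protein level P.

Using the band ratio assumes that S is proportional to P. For US28 this fails, for unknown reasons, and can understate remaining signal about fivefold or more. That is established in inducible HEK and infected glioblastoma cells, while other receptors need checking.

Using repressed cells to estimate B assumes that an invisible band means S = 0. Yet undetectable US28 can signal strongly. Only receptor-null cells, under matched treatment, are certain to give B alone.

Subtracting B and dividing gives:

Remaining activity = (F_reduced − F_null)/(F_full − F_null).

Band intensity appears nowhere in this expression. Measure all three groups together, and confirm that the denominator is clearly positive. If reduced cells match the null, accept the reduction for this readout. If they lie well above it, treat them as active and use a knockout for zero.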